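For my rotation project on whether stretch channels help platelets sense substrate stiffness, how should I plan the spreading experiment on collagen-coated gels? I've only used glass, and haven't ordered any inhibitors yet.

I'd use polyacrylamide gels of about 0.5, 5 and 50 kPa, and establish that spreading increases with stiffness before adding drugs. Keep glass as a positive control only, since its surface chemistry differs too.

- Cast gels about 100 µm thick on aminosilane-treated coverslips using a published stiffness recipe, and soak overnight to remove toxic monomer. Precast gels cost more but could save weeks of a rotation.
- Activate with fresh sulfo-SANPAH (0.5 mg/mL) under UV, then couple type I collagen at 100 µg/mL overnight at 4°C. Monomeric collagen coats more evenly, while fibrillar activates GPVI better but can mask the gel's softness. Check by immunostaining that coating is comparable across gels.
- Block with 1% BSA and add washed platelets at 1 to 2 × 10⁷/mL for 45 minutes at 37°C. Use Tyrode's with 1 mM magnesium and 1 to 2 mM calcium, since calcium-free buffer would hide a channel effect.
- Fix in 4% paraformaldehyde, permeabilise and stain with phalloidin. Image the gel face down on a thin coverslip, because high-power objectives may not reach through it.

Order GsMTx-4 (start at 2.5 to 5 µM, preincubated for 10 minutes and left in) and the Piezo1 agonist Yoda1 (about 10 µM), each with a matched vehicle. Blebbistatin at 20 to 50 µM is a useful comparison for the role of contractility. Skip gadolinium, which is unselective and precipitates with phosphate.

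Measure area and adhesion separately, scoring at least 100 isolated platelets per condition blind. Aim for five or six donors, with donor as your n, and test whether the drug effect depends on stiffness.

The supportive result is GsMTx-4 flattening the stiffness response while Yoda1 boosts spreading on soft gels, though GsMTx-4 isn't specific to Piezo1. If platelets spread fully everywhere, shorten to 20 minutes or add apyrase and 10 µM indomethacin to limit feedback. If there is still no gradient, try fibrinogen. Apyrase preserves the ATP-gated channel P2X1, which GsMTx-4 can partly inhibit, so if you use it, confirm any GsMTx-4 effect with the P2X1 blocker NF449 (1 µM) in both arms.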